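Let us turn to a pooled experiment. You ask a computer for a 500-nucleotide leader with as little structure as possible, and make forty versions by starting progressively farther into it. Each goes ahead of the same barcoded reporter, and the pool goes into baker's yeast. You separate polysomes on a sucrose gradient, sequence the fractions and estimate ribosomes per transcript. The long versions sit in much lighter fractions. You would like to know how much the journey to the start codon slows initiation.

A pattern like this can be built in at the design stage. To avoid pairing, the computer skews the base composition, and it may scatter short cytosine-rich motifs that are reported to repress initiation in yeast. A motif's expected count is roughly length times the product of its base frequencies. Ten times the length therefore means ten times the copies, even with perfectly uniform composition. Your forty versions also have forty different cap ends. Deeper sequencing will separate none of this from distance.

So what do you do? The first two moves matter most. First, ban the known repressive motifs, along with upstream start codons, right through the ends and junctions. If you have no list, ban neighboring cytosines, which removes both suspects, though that shortcut has not been tested. Second, give every leader the same opening 45 nucleotides or so and the same start context, and lengthen the middle. We don't know how the blame divides between motifs and cap ends, so control both.

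Third, evolve the longest leader through mutation and selection, rewarding varied short subsequences and penalizing pairing until almost none remains. Get the probabilities from a partition function over the entire message, barcode included, and recheck every shortened version. Fourth, chart motifs, composition and adenine-rich tracts against length, since those tracts give a mild boost. Fifth, design a second leader independently for at least one length, with identity near that of shuffled copies. It tests for accidents of sequence, though not for flaws in your shared rules. Sixth, include a stable hairpin far from the cap, which should strongly repress a scanning-dependent message.

Then verify transcript starts and check protein per mRNA for representative constructs. Think of a halving from 50 to 500 nucleotides as a provisional guide, drawn from just one reporter. A much steeper fall, a plateau or a rebound sends you back to find suspect segments and rewrite them at the same length.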